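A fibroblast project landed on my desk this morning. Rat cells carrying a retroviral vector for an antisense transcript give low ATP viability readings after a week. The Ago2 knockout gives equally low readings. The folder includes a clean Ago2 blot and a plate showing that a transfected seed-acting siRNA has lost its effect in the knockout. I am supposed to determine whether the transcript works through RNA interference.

My transcript comes from a vector, so my control must too. Expressed hairpins can remain active after Ago2 loss even when transfected siRNAs fail, possibly through other Argonautes. Experience varies across labs, so I need to check these fibroblasts.

I will express two known seed-acting shRNAs and a scrambled control with matching vector, selection and timing, verify expression, and normalize to negative controls within each genotype. Only if the hairpins are rescued will the transcript's persistence argue against RNAi. Otherwise, I can say just that Ago2 is unnecessary here and the mechanism is open.

If they persist, I will also delete Ago1 and Ago3, retest, measure Ago4, and try another line. Removing Dicer or Drosha would not guarantee loss of RNAi.

I will then sequence small RNAs from a T6B peptide pulldown of all four Argonautes, alongside empty vector. I want transcript-derived reads of 18–25 nucleotides over total reads, their seeds at positions 2–7, and siRNA tests of the commonest species.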